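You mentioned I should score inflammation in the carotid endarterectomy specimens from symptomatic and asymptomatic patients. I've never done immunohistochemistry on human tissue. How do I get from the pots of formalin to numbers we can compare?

The simplest route is paraffin sections stained for CD68, scored blind as a percentage of plaque area. Ask your hospital histology lab to help, since they run this routinely. Confirm your ethics approval covers it, and have someone code the pots.

- Fix for 24 to 48 hours, then transfer to 70% ethanol. Record longer fixation times, which can weaken staining.
- Decalcify in 10% EDTA at pH 7.4, usually for one to two weeks, treating both groups alike.
- Slice transversely every 3 to 5 mm and embed in order. Cut 4 µm sections onto charged slides from the segment with most plaque and its two neighbours.
- Stain with H&E and CD68 (clone PG-M1). Start with 20 minutes of pH 9 heat retrieval and primary at 1:100, followed by anti-mouse HRP polymer and DAB. Block peroxidase, include tonsil and a negative control, and mix groups within runs.
- Scan, outline the plaque in QuPath and apply one DAB threshold, scoring cap and shoulders separately. Exclude necrotic core and folds, and watch for brown haemosiderin mimicking DAB.

Average to one value per patient and compare groups by Mann-Whitney, with a second observer rescoring about 20%. Without a scanner, blinded grading from 0 to 3 works. Record statin use and time from symptoms to surgery, because macrophage content falls after a stroke.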